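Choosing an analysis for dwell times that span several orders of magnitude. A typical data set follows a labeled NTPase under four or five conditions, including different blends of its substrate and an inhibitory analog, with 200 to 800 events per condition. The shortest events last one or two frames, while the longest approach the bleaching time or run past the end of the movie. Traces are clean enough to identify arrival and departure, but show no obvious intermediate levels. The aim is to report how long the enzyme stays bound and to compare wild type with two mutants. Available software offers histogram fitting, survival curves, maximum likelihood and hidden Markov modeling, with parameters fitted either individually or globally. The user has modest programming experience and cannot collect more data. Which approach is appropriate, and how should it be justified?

Use maximum likelihood on unbinned dwell times, fitting a mixture of exponentials. This avoids binning bias, accounts for missed short events through a minimum dwell cutoff (about two frames), and treats events outlasting the movie as censored. Hidden Markov modeling adds little to clean two-level traces.

Start with one exponential and add components only when BIC supports them. Fit conditions individually, then share lifetimes globally within each protein only if the blend changes just the amplitudes. Some enzymes may escape a stall by exchanging analog for substrate while still bound, so check whether the slow lifetime rises with the analog:substrate ratio, and if so report it per blend. Include bleaching, estimated from existing immobilized-label data if available, and report lifetimes near that limit as lower bounds.

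Compare proteins at matched blends using lifetimes and fractions, with 95% intervals from 1,000 bootstrap resamples by molecule. Overlay fits on Kaplan-Meier survival curves with a logarithmic time axis. If components are unstable, report Kaplan-Meier medians instead.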